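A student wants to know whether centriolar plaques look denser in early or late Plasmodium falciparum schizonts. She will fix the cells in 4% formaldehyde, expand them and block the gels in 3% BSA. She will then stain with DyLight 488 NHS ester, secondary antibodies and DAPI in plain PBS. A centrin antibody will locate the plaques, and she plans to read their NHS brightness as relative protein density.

An NHS ester image arises when the dye reacts with amines in the expanded specimen, so that tightly packed protein ordinarily appears bright. The following questions apply this to her plan.

**Question 1. When would that reading become unsafe?**

It becomes unsafe when the dye is diluted in 3% BSA/PBS. In these parasites, DyLight 488 NHS ester then outlines the red cell membrane, the parasite plasma membrane and the nuclear membrane. That pattern is useful for locating boundaries, but it should not be treated as the usual map of protein density. Mixing images from the two diluents could make a staining difference look like a difference between stages.

**Question 2. Her gels are exposed to BSA. Will she get the outline pattern?**

She will not. The outlines require BSA in the dye solution itself, and she uses it only for blocking. Gels blocked in BSA and then stained in plain PBS still show the protein-dense pattern, including the centriolar plaques and rhoptries. She has no reason to drop the block or change the diluent.

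**Question 3. How should she carry out the comparison?**

She should block the expanded gels as planned, incubate with the centrin antibody and wash. Next she should apply the dye, secondary antibodies and DAPI in plain PBS, protected from light, with the same concentration and incubation time for every gel. After washing and re-expanding, she should check that the gels have expanded to a similar degree and collect stacks with matched settings, avoiding saturation.

She can then locate each plaque by its centrin signal, measure its mean NHS intensity and subtract background in the same way throughout. The diluent should be recorded with every image. She should go ahead with plain PBS and compare the early and late plaques in terms of relative protein density.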